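What do calipers measure when you close them on a tumour? In mice fed fish oil, a drug blocking lipid metabolism can deplete cancer cells without shrinking the lump, probably because fluid and dead tissue fill the space. Call it all cancer, and you overcount the survivors.

Or consider a greasy drug disappearing from a tube of liver enzymes. Much can vanish without being metabolised, in amounts that differ between preparations for unknown reasons. Call it all metabolism, and you flatter the enzymes. In both cases, several things add up to the reading, and only one appears on the axis label.

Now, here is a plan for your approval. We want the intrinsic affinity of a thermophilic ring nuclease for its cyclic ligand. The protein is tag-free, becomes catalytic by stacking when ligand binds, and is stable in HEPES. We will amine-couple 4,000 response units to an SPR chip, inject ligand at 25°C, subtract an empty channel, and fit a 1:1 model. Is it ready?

Look at the label we will put on the falling curve: dissociation. Anything else that removes ligand gets included, just as fluid was included in the tumour and unexplained loss in metabolism. On so crowded a chip, neighbours can probably stack and cut the ring, whose products then slip off. The empty channel has no enzyme and cannot correct for that. We would overestimate the off-rate and report a weak binder.

You might hope that sandwiching the ligand would tighten binding. For this enzyme it doesn't noticeably, and KD can come out around fiftyfold too high, even at 25°C.

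So revise the plan. Make six surfaces, halving the coupling concentration from 1 µM to about 30 nM. Obtain a non-cleavable analogue, verify by HPLC that it survives the enzyme, and run both ligands on every surface. Plot KD against immobilised protein, take the native ligand's low-density plateau, and check that the analogue gives the same answer.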